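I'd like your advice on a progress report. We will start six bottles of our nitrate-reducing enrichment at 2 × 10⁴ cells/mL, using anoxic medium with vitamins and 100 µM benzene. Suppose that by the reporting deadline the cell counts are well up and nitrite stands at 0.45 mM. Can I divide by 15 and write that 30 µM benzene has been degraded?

Your very small inoculum in vitamin-supplemented medium is what catches my eye. Started that way, this enrichment multiplies and produces about 0.5 mM nitrite before consuming any benzene, so your 30 µM could well be zero. Nitrite actually rises more slowly once degradation begins.

Add three benzene-free bottles with the same inoculum and medium, and treat a matching nitrite rise as background. Measure benzene by gas chromatography, along with nitrate and nitrite, in the fed bottles. Until benzene measurably falls, write "nitrate-reducing activity, probably with little or no benzene consumed."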